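Ethidium exclusion is meant to show how thoroughly a polymer wraps DNA: as dye is shut out, fluorescence falls. Some polymers also dim the dye with no DNA present, so wrapping looks more complete than it is. In general, a condition that changes a label's brightness distorts whatever the label measures.

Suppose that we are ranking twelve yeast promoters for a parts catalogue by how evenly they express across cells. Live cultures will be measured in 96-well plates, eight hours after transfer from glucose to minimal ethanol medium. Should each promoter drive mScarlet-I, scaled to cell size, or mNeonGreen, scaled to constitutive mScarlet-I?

The new medium, like the polymer, could darken the label independently of the property being ranked. If it did so unevenly, steady promoters would be catalogued as noisy.

This transfer does act unevenly, strongly acidifying only some cells. Although the proteins' usual pKa values are similar, mNeonGreen dims, probably from acid, and mScarlet-I holds up. Their ratio can split without any expression difference. A matched blank largely corrects the polymer assay, but no control average can repair an error confined to a subpopulation.

Choose mScarlet-I. Remove doublets and budding cells, and divide each cell's red height by its forward-scatter height. Before ranking, confirm that a constitutive red control remains unimodal by this measure after the same transfer.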